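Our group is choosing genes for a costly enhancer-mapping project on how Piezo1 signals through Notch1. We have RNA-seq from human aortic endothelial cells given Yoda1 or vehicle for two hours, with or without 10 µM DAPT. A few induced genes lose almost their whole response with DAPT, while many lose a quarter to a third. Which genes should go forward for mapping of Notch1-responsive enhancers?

The shortlist depends on why each response fell. Write induction as R = f(C, N), where C is calcium entry and N is the Notch cleavage that follows it. Attributing DAPT's effect to N assumes that C stays fixed. Yet DAPT can lower Yoda1-evoked C by roughly 30%. A gene that ignores Notch and follows R = kC would then lose 30% and join your list.

It follows that you must measure C. Record fura-2 ratios with the sequencing experiment's doses and timing, integrate above baseline through the sustained phase, and subtract the matching no-Yoda1 area. The loss is 1 − (area with DAPT / area with vehicle). The 30% figure is too thinly supported to borrow, and because f may be nonlinear, even your own percentage cannot simply be subtracted.

You must therefore lower N while holding C steady. Retest candidates with 5 µM GI254023X, an ADAM10 inhibitor, and with NOTCH1 knockdown, confirming that each reduces cleaved Notch1 and spares calcium.

Advance genes whose induction also falls under these treatments. Nearly abolished responses are the strongest provisional candidates, while modest losses should wait for corroboration.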